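Checks made inside one method cannot measure the uncertainty of having chosen that method. Chemists use calculated magnetic shielding to label excited rings aromatic or antiaromatic. One popular calculation makes small fused-ring triplets look more antiaromatic than a fuller treatment does, even when its spin diagnostic looks fine. Why is not established.

With cyclic peptides, we do know why repeated simulations can agree on a wrong shape. Every run faces a barrier that it cannot cross at the temperatures chosen. In both examples, the trouble shows only when you calculate another way.

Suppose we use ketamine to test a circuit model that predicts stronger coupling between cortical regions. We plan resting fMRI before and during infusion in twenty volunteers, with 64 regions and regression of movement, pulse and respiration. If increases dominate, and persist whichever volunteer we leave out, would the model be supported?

Leaving out volunteers is our internal diagnostic, and it never touches the noise model. Ketamine probably produces spatial artefacts that this regression misses, and they would push in just the direction the theory predicts. We could credit the theory for an effect of our processing.

Indeed, with ketamine, the mostly increased connectivity seen after physiological or tissue regression can turn into mostly decreased connectivity when independent component analysis, ICA, is used to remove noise. So add ICA even with flawless recordings, inspect its labels in both states, and tabulate increases and decreases with and without it. Test the effect of regressor count by putting phase-randomised ICA and physiological regressors into a tissue model. ICA isn't ground truth, so if the sign reverses, lead with its result but report that support for the circuit model depends on the clean-up.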